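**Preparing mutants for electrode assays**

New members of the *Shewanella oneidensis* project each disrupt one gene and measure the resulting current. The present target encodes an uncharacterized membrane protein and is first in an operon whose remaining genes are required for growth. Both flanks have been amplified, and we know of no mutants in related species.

1. Make both an in-frame deletion and a resistance cassette replacement from those flanks, because even frame-preserving deletions can silence essential downstream genes.
2. Point the cassette along the operon, include its promoter, omit terminators, and spare the next gene's translation start signals, so downstream expression can continue.
3. Resolve cassette integrants under antibiotic selection to exclude revertants, and verify that vector and target are absent.
4. If only the marked allele survives, keep its marker, since excision could be lethal.
5. Quantify downstream transcripts, because promoter rescue is inferred from a single locus elsewhere.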